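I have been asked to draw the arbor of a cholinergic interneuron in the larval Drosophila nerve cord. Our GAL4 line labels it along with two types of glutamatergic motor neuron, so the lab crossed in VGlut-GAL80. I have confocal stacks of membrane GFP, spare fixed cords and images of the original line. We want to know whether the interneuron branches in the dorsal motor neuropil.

My first thought is that motor neurons express VGlut, so anything still green must be the interneuron. But that is only a prediction. GAL80 can repress GAL4 in one cell group and fail throughout another, probably because the levels of the two proteins vary. Surviving motor dendrites would give me exactly the dorsal branches we are looking for. I have no failure rate for this cross, so I need to look.

First, and most important, I will list all three cell types as candidates. A motor neuron type comes off the list only when counterstained cords show that it lacks GFP. Finding one type dark will not clear the other.

Second, I will inventory the green somata in every cord, using position and a motor neuron marker such as nuclear pMad. I will include adjacent segments, since their cells may send branches into mine.

Third, I will trace any labeled motor neurons before touching the interneuron, following their known dendritic fields and their axons into the nerves. A faint axon can be missed, so failing to see one will not overrule a labeled soma.

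Fourth, I will provisionally give the remaining branches to the interneuron. Wherever its fibers cannot be separated from motor dendrites, I will draw them in gray and leave them unassigned. This reasoning holds only where the motor arbors are known and distinguishable.

Fifth, I will check the drawing with an independent, narrower driver, paying particular attention to where the dorsal branches end. A split-GAL4 line may be weak enough to need a bright cytosolic reporter such as 20xUAS-6xGFP, and it will need its own soma inventory.

If the counterstains show that the interneuron really is labeled alone, I can trace it directly. Until then, I cannot say whose dorsal branches these are.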